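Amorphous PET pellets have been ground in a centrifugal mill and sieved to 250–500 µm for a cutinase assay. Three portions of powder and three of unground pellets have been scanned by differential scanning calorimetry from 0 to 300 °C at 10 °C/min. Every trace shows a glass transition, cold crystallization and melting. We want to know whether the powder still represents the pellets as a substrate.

Consider what produces each signal. Melting consumes both the original crystals and those formed during the scan, so initial crystallinity is Xc = (ΔHm − |ΔHcc|)/(140 J/g).

The remainder contains mobile amorphous chains (MAF), which enzymes attack readily, and more resistant rigid amorphous chains (RAF). Grinding can turn the former into the latter. Since neither is crystalline, Xc need not move.

Only mobile chains gain freedom at the glass transition, so the heat-capacity step is proportional to their share. Fully mobile PET gives 0.405 J/(g·K), and mass balance supplies the rest:

MAF = ΔCp/0.405

RAF = 1 − Xc − MAF

Heat flow equals heat capacity times heating rate. Therefore, on a calibrated first heating, extrapolate peak-free baselines to the transition midpoint and divide their gap in W/g by 0.167 K/s to obtain ΔCp.

Require all three fractions to match the pellets, and reject powder whose MAF has fallen and RAF risen beyond uncertainty. An error of 0.02 J/(g·K) propagates to five percentage points of MAF, so judge differences against replicate scatter.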